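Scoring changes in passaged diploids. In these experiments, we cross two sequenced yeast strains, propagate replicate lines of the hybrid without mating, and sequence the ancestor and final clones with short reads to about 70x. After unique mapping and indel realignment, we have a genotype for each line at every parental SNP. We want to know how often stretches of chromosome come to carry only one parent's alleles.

Counting every homozygous stretch risks inflating the rate, because diploid genotyping errors can mimic short tracts even at this depth.

1. Count only runs of at least ten consecutive SNPs, before merging. Neighboring markers share reads, so two or three can be wrong together.
2. Sequence all four spores of a tetrad from several lines, because haploids are easier to genotype. Real tracts segregate 4:0, whereas 2:2 reveals retained heterozygosity.
3. Adjust the cutoff to the smallest SNP count from which contradictions cease, since ten is provisional. Exclude shorter runs unless independently confirmed.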